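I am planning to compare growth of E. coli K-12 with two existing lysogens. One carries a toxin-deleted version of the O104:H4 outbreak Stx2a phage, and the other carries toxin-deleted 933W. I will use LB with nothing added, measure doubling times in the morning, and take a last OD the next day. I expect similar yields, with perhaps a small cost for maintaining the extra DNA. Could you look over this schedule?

Add continuous readings through 24 hours, because your gap could hide the largest effect. Lysogens of the outbreak phage can double as fast as the parent, then lose density shortly after entering stationary phase and finish at roughly 10-30% of its OD. The prophage apparently induces by itself. Your toxin-deleted version probably does likewise if its induction and lysis genes are intact, although that is untested.

Make no such forecast for 933W, whose lysogens can release no detectable phage when uninduced. Run a pilot curve for each strain and measure phage release alongside it. Report doubling time, peak OD, final OD and 1 − final/peak.

In every medium, save the exponential starter and final whole culture for qPCR. Subtract the chromosomal reference Ct from the phage Ct in each, then subtract the starter's difference from the final difference to obtain ΔΔCt. A large 2^(−ΔΔCt) together with declining OD points to induction.

Only then examine metabolic cost, by looking in minimal media for defects that do not follow copy increases. Finally, confirm by colony PCR that survivors still carry the prophage.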